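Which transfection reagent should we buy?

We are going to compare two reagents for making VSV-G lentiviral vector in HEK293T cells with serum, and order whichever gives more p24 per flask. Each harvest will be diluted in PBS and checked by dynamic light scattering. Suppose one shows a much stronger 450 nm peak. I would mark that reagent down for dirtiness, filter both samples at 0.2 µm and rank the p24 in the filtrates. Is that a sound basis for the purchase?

Serum-grown VSV-G vector itself scatters at 400-500 nm, because it clusters when serum protein is scarce relative to virus. Your stronger peak could therefore be product. Filtering a PBS dilution removes about half the p24, so your ranking would mix yield with filter loss.

Dilute aliquots of each harvest tenfold in prefiltered, calcium-free PBS, with and without a final 10% fetal bovine serum. The serum disperses the clusters. Size both dilutions and matching blanks unfiltered, then again after 0.2 µm filtration, at fixed attenuation and measurement position. Work promptly below pH 7.4. A peak that vanishes with serum, while the signal above the blank survives filtration, is clustered vector and should earn no penalty. For one that persists, dilute further at 10% serum and then try anti-VSV-G pull-down with a beads-only control before calling it dirt.

Measure p24 on unfiltered aliquots with serum, pH, calcium and standing time matched, since the diluent affects that assay too. Multiply by the dilution factor and harvest volume, and buy the reagent with the higher total.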